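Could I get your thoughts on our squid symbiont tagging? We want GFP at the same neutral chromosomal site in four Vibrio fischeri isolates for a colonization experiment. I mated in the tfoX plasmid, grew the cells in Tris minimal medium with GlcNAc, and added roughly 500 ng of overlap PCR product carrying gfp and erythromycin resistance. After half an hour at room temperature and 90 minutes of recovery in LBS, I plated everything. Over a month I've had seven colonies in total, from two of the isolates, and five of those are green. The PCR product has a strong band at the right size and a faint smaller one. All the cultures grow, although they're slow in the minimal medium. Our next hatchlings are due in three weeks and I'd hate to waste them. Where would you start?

With three weeks, I'd start mini-Tn7 tagging by conjugation now. Competence varies widely among V. fischeri isolates, but yours already accept plasmids, and Tn7 inserts at the same established neutral site downstream of glmS.

Ask a squid lab for a GFP derivative of pEVS107, the transposase helper pUX-BF13 and the conjugation helper pEVS104. Mate with your original isolates overnight at 28 °C, select on LBS with 5 µg/ml erythromycin, and confirm the junction by PCR and backbone loss by kanamycin sensitivity. Tag all four this way so they match, allowing about a week.

Meanwhile, check both junctions in your five green colonies and use a few micrograms of genomic DNA from a correct one to transform the remaining isolates. It usually works much better than PCR product and avoids the smaller fragment, which may explain your nongreen colonies. Extend recovery to three hours and include a no-DNA control. This is also your best route if the present site is essential, with litR coexpression worth trying in stubborn isolates. For later edits, consider coexpressing qstR, a second regulator of DNA uptake genes that can be limiting in weak transformers. The benefit in V. fischeri is uncertain, so compare it with tfoX alone in the two isolates that gave colonies.

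Keep the last week for comparing growth, motility and luminescence with the parents, and confirming loss of any tfoX plasmid. If tags are still missing by day ten, put the GFP plasmid pVSV102 into all four parents. It is well retained without selection during short colonizations, so the hatchlings won't go to waste.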